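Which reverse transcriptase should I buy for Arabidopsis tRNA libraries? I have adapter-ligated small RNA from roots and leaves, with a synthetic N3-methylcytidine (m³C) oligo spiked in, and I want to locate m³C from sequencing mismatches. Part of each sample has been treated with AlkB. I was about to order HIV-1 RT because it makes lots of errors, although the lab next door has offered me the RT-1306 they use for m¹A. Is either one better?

I would try ProtoScript II before either. People overlook it because they expect M-MuLV derivatives to halt at a blocked pairing face, yet it crosses m³C and frequently inserts the wrong base. It tends to terminate less than HIV-1 RT and to leave slightly more mutations than both your candidates. Errors on ordinary templates and bypass of m¹A are separate properties from performance at m³C.

Set it up in the supplied buffer with 1 mM dNTPs and 10 mM DTT. Incubate for one hour at 42 °C, then for tRNA add 16 hours at 35 °C, though the benefit of that extension is unproven. Ligate your second adapter to the cDNA so that truncated products survive.

Look mainly for C-to-T changes. Reasonable starting filters are at least 20 reads, 20% non-C calls and loss of half the signal after AlkB. New sites need independent confirmation.

The ranking may not hold in every sequence context, and more magnesium might help the HIV enzymes. To check, divide each enzyme's mutated read-through spike-in reads by all reads reaching the site, including stops.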